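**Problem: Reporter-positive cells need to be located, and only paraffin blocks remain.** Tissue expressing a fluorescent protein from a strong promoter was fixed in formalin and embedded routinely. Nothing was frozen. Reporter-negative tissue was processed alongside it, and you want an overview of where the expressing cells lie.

**Action:** Look for surviving fluorescence first. Remove the wax with xylene, rehydrate, coverslip in aqueous DAPI antifade and compare with negative tissue at equal widefield exposure.

**Reason:** Plentiful TagGFP2 or mScarlet can still glow in lung after two days of formalin and embedding. Going straight to antibodies stretches an hour into two days, and heated retrieval may destroy that glow.

**If signal is weak, absent or doubtful:** Immunostain the next section. Laboratories report mixed outcomes across reporters and tissues, even at high expression, so try both methods on a known positive sample.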